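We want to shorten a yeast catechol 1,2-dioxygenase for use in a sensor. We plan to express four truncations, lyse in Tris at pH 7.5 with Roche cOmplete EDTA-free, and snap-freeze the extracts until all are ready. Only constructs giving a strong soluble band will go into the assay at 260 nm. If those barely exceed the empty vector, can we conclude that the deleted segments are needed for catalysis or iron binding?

The usual worry with truncations is insolubility, but your requirement for a strong soluble band covers that. I am more concerned that the extracts will be treated for safekeeping and then judged as if untouched. Customary treatments can disable a delicate component while leaving just as much material in the tube.

People screening digests of the milk protein lactoferrin meet this when they stop digestion by heating. Antibacterial potency can fall sharply, possibly because active fragments unfold or clump, and a good candidate looks poor.

Your corresponding step is freezing, which can destroy this enzyme's activity. A harmless deletion would then appear fatal, and you would discard a usable construct.

You also have a hazard that no argument about temperature would reveal. cOmplete EDTA-free can itself almost abolish yeast catechol 1,2-dioxygenase activity, for unknown reasons. This is known from only one enzyme, but it makes your negatives inconclusive. Before invoking iron or a missing segment, split a fresh pellet of each construct, including the full-length parent, and lyse cold with and without cocktail. Assay promptly, unfrozen, with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20–25°C. Judge each deletion against the parent using the cocktail-free rates.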